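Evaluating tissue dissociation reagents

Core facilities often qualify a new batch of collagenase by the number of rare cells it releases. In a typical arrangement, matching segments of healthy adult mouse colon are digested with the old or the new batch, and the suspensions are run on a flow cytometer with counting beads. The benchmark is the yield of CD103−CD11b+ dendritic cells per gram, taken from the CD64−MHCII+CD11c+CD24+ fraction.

This benchmark requires two further antibodies, against CD14 and CD26. Some colonic macrophages lack CD64, F4/80, CD88 and CX3CR1, and therefore inflate the apparent yield. Together with a genuine dendritic cell subset, they form a CD14+ fraction occupying roughly 30% of the gate. Rejecting that whole fraction consequently understates recovery.

On a plot of CD14 against CD26, the macrophages are CD14+CD26−, whereas dendritic cells are CD26+ with or without CD14. Yield is the parent count multiplied by the fraction in both CD26+ gates, divided by tissue mass. That fraction must be measured in every digest.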